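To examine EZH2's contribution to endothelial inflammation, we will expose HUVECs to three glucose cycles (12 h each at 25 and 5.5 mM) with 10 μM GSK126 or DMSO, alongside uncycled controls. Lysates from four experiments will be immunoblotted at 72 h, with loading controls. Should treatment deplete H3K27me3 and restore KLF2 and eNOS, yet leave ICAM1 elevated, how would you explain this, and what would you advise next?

Let's draw the proposed chain: glucose cycling increases EZH2 activity, H3K27me3 represses KLF2, and eNOS falls. KLF2 also restrains inflammation, but ICAM1 has its own inputs, notably NF-κB driven by oxidants and protein kinase C. Restoring one brake need not switch those off.

Could 10 μM GSK126 be acting through other methyltransferases? It competes with their shared methyl donor, but it is roughly a thousandfold or more selective over most of them, and cellular S-adenosylmethionine further reduces its effective potency. We would need substantial inhibition of another enzyme that happened to give the very rescue predicted for EZH2. With H3K27me3 depleted, that is an unlikely explanation. Some inhibition of EZH1 is possible, but it writes the same mark.

We should also ask whether the drug itself sustains ICAM1, through stress or derepression, masking a benefit. Recovery of KLF2 and eNOS argues against gross toxicity, and uncycled cells given GSK126 would reveal any induction large enough to matter.

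Could ICAM1 simply be left over from an earlier response? Protein can outlast transcription, but with drug present throughout, this requires ICAM1 to have risen before the methyl mark declined. That is possible, since the mark is lost slowly, and measuring the transcript would distinguish it.

Our best explanation is a partial rescue: EZH2 activity contributes to suppression of KLF2 and eNOS, while ICAM1 stays elevated through a parallel pathway, probably NF-κB, that restored KLF2 cannot overcome within 72 h. Next we should measure ICAM1 mRNA and nuclear p65 over time, including drug-treated uncycled cells, and test NF-κB inhibition with and without GSK126. We can confirm the EZH2 branch by knockdown and by H3K27me3 ChIP at KLF2, then use monocyte adhesion to see whether the cells remain functionally inflamed.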